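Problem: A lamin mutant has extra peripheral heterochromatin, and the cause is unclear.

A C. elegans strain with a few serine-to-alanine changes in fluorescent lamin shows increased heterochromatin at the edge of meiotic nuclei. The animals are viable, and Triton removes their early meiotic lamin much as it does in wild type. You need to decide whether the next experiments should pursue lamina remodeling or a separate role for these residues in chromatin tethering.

Concluding that the chromatin change is independent of lamina loosening could send the project in the wrong direction. The remaining sites may support detergent removal while lamin fails to move from rim to interior. Viability does not settle the matter either, since worms lacking all eight rod-flanking sites are viable.

To resolve it, make redistribution in unextracted tissue a main measurement.

1. Prepare the mutant, wild type, and a resistant control such as the eight-site mutant, all with the same tag. Leave half the gonads unextracted.
2. In that half, locate mitotic nuclei and transition-zone crescents. Capture one equatorial confocal plane per nucleus, with the interior detectably above background. Projections contaminate the interior with rim signal.
3. Use mean intensities to find Q = (rim − background)/(interior − background).
4. Reduce each gonad to D = mean transition-zone Q/mean mitotic Q. Test mutant D directly against wild-type D, which should be under 1. Let pilot variance determine the number of gonads.
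5. Give the other half five minutes in PBS with 0.5% Triton X-100, then ten minutes in 2% formaldehyde. Wash, and image within a day.
6. Record meiotic rim signal as a percentage of the same gonad's mitotic rim signal. Wild type should lose lamin at meiotic entry and be resistant again by mid-pachytene, while the control should keep it.

If D shifts toward 1 despite ordinary extraction, keep pursuing remodeling. The sites probably act alongside others, and the heterochromatin corroborates that defect. A shifted D together with resistance indicates strong impairment. If both assays look normal, no loosening defect is detectable, but try larger site combinations before ruling one out.

D has been examined in few mutants and has no accepted threshold, so verify that it distinguishes your controls. Neither assay measures stiffness or demonstrates phosphorylation.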